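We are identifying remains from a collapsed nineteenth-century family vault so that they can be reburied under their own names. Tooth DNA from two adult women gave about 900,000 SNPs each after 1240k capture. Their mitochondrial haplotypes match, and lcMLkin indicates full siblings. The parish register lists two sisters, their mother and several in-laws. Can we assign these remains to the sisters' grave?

First examine how their sharing runs along the chromosomes, because lcMLkin can make a mother and daughter look like sisters even with this much data. Impute each woman with GLIMPSE and run ancIBD. Sisters share about three quarters of the autosomes, while mother and daughter share nearly all. Also plot pseudo-haploid mismatch in windows wide enough to suppress noise. Sisters show long stretches at 50%, 75% and 100% of the unrelated rate, whereas mother and daughter remain near 75%. Use the sisters' grave only if both checks support it.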